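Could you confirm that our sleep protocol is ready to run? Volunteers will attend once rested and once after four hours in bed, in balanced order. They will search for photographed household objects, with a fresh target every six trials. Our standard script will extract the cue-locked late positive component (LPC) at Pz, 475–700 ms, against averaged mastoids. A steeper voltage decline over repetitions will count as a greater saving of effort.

Your script decides what the signal is from when it occurs. But different responses can occupy the same interval, and a fixed sensor and sign convention will return a plausible number for any of them. If the response lies elsewhere you may miss it, and if it has the opposite polarity you will read its changes backwards.

The declining LPC belongs to work with simple shapes. For reasons still unknown, object photographs can instead produce a frontocentral negative slow wave that gets smaller with repetition. This rests on little evidence, though the direction has been consistent. Pz might show you almost nothing, or it might show a rise that you would score as increasing effort. If the negativity shrinks faster after a full night, you could even conclude that sleep loss helps.

Please amend the analysis before starting. Record enough channels for a scalp map, and add an identification step using data collapsed over repetitions and sessions. View Fz, Cz and Pz individually and map 475–700 ms. Keep the LPC label only if you find a centroparietal positivity. For a sustained frontocentral negativity, export the signed mean at Cz, with separate scores for the N2 (200–250 ms) and N400 (350–450 ms). Then compare sessions on later presentations minus the first, counting a more positive value as a greater reduction of the slow wave.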